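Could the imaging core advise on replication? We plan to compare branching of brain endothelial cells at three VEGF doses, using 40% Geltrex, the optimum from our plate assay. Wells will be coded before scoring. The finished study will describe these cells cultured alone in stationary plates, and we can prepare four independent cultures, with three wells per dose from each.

Scoring bias would be the usual concern, but your coding deals with that. A gel chosen in a simplified assay does give us pause, because such a test can miss demands that arise later. In organoid work it misses shaking, which breaks even 60% droplets, and the tissue, on which cells delivered by degrading 80% gel still form networks.

That error requires a difference between the test and the final use. Your final use is endothelial cells alone in a still plate, exactly where 40% performs well.

Keep 40%, and put all three doses on each plate. Average the three wells per dose, then compare doses within cultures, treating your four independent cultures as the replicates.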